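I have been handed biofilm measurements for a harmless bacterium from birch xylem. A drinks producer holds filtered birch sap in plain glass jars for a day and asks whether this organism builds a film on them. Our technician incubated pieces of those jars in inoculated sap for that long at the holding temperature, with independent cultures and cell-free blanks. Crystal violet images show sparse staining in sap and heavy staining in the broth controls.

Sparse in sap and heavy in broth makes me pause. That pattern can be a false negative when glass stands in for a xylem vessel, probably because the cellulose-rich wall is absent. If the question concerned life inside the tree, I would compare bare glass with glass coated in carboxymethyl cellulose–dopamine before believing it.

Here, though, the question concerns the jars, and the test pieces were cut from them. The liquid, time and temperature also match. No surface is missing from this assay, and a coating could encourage attachment that would never occur in storage.

I will therefore analyze the images as usual. I will apply one threshold throughout, divide stained area by total area in at least ten fields per condition, and subtract the matching blank. After averaging within each culture, I will report the mean and spread across cultures. The broth controls show that the stain detects a film when there is one.

If the numbers agree with the pictures, I will report that this isolate forms little biofilm on the jars during a day's holding.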